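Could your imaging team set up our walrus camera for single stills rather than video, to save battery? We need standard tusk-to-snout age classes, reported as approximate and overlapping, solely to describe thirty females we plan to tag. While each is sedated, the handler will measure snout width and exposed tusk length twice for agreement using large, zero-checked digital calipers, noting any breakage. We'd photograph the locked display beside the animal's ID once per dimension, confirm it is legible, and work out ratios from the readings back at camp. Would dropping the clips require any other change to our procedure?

The numbers here come from calipers held against the animal, and the camera only records what the display says. Viewing angle, lens distortion and head posture would matter if the ratios were measured from the images, when video would offer a choice of well-aligned frames. They cannot alter a locked digital reading.

If the thirty females fall into a plausible spread of age classes, I ask how that spread could be wrong because the clips were missing. A reading might be assigned to the wrong animal, but the ID is in the frame. Glare or blur might hide a digit, but legibility is confirmed on the spot. The jaws might shift between measurement and photograph, but the display is locked. Video might occasionally reveal poor caliper placement, although measuring twice for agreement addresses slips while they can still be corrected, and the zero check covers an offset. Confusing the two dimensions would invert a ratio, but keeping track of which reading is which is ordinary recording, and a gross inversion would conflict with the tusks the handler has just seen.

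If instead the females look unexpectedly young, or bunch into one class, broken or worn tusks would be my first suspicion. Breakage is already noted, while wear and individual variation are reasons the classes are being reported as approximate and overlapping. Pressing the calipers into a soft snout could nudge a borderline animal into an older class, but that would happen with the camera running too. None of these errors is large enough to undermine a simple description of the tagged group, and no finer inference rests on the ages.

I cannot find anything this measurement needs from motion or from additional frames. Each still preserves the value and the identity, and its quality is confirmed while the animal is available. The camera can be set to single stills, with the rest of the procedure left as written.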